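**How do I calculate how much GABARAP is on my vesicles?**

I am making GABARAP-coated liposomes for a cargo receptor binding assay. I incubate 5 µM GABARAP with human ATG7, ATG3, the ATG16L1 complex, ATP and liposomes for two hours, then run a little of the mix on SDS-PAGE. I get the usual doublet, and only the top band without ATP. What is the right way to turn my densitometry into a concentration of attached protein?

You need to measure what actually travels with the vesicles. ATG7 AMPylates its substrate on the way to conjugation, and with LC3B that soluble species can land on top of the lipidated band. Your doublet could therefore overstate the coating. Losing the bottom band without ATP fits either species.

Take a fresh, detergent-free aliquot and spin it for half an hour at about 180,000 × g. Pull off all the liquid straight away, make both fractions up to one volume in sample buffer, and load the same amount of each. Using unsaturated bands, calculate:

**Attached GABARAP = 5 µM × bottom pellet band / all GABARAP bands in pellet and supernatant.**

Treat no-ATG3 and no-liposome mixes identically. Their pellets reveal background sticking, while an ATP-dependent bottom band in their supernatants suggests AMPylation. Don't simply deduct that band from your original lane, because a working reaction may drain the intermediate. Also track a fluorescent lipid, since vesicles left in suspension make the answer too low.

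The evidence comes from LC3B with a TECPR1 ligase, so I can't say how much GABARAP is affected. Your supernatant lane will tell you.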